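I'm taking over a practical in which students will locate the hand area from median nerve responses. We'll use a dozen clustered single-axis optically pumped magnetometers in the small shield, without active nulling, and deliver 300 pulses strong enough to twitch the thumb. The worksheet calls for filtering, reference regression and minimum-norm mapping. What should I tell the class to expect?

Inadequate stimulation is the first thing anyone would query, but the twitch will show that the nerve is being driven.

I'm more interested in how little the worksheet removes. A conservative analysis can yield impressive amplitudes and poor measurements, because it spares the noise along with the signal. Giving up some of each is an improvement whenever the noise loses proportionally more.

Our references won't capture all the interference reaching the scalp. As written, then, I expect large deflections on restless baselines, and possibly a best source lying too far posteriorly. Students could put the hand area in the wrong place and trust it because the peaks were tall.

I'll add first-order homogeneous field correction after regression, and tell them to expect roughly half the sensor amplitude, only slightly smaller source amplitudes, and usually a better signal-to-noise ratio. They'll remove bad channels first, correct the lead field too, and subtract three from the rank. Everyone will analyse the same trials twice, dividing the absolute baseline-subtracted mean of a 3 ms peak window by the standard deviation from −200 to −100 ms. We'll keep the correction if it raises that score across volunteers and places the maximum near the central sulcus.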